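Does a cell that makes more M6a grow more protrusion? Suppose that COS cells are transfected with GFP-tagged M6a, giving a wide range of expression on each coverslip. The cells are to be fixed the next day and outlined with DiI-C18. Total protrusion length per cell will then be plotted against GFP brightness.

Measure length from GFP itself. DiI labels fixed M6a tubules incompletely, so it could flatten the plot by missing induced length. For the baseline, trace a GFP-tagged membrane protein that induces no tubules, at matched expression and surface delivery.

Because fixation can shorten or remove protrusions, first image about 5–10 living cells per group, fix them, and image them again. If counts or lengths drop in either group beyond tracing error and ordinary movement, measure both groups live. Otherwise, build the plot from GFP tracings of fixed cells.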